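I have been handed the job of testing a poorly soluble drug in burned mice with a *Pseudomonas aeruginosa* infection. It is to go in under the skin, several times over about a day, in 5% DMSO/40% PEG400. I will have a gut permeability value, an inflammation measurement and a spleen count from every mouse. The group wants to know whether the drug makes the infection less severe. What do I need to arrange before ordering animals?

My first thought is drug against untreated, but those groups would differ in everything the syringe holds. In this model, repeated injections of the vehicle alone lower all three of my readouts, and permeability falls by about half. I could report a success with a useless drug.

So my main control must get vehicle at the same volume, site and schedule, even if I inject far from the wound. An untreated infected group can show me the vehicle's contribution, though it won't remove it. I may need more mice because less disease remains. Still, permeability stays well above uninfected levels, and it isn't established that the vehicle hides drug effects.

Should I change vehicles? Both solvents inhibit this bacterium in broth, but that doesn't tell me what happens in a mouse. The fluid might simply resuscitate burned animals, in which case another aqueous vehicle could do the same. Also, the effect is known only for one strain in males given seven 100 µL injections within 19 hours.

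I'll therefore pilot my own schedule in three infected, drug-free groups: vehicle, identically dosed saline and no injections. I need enough mice to see a meaningful shift in my primary endpoint.

If differences are clearly small beside my expected drug effect, I keep the vehicle. If saline helps just as much, fluid is the likely cause, and I keep it with matched volumes. If vehicle beats saline, the solvents contribute, although I won't know how.

Should that contribution matter, I'll first try aqueous sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin at 10–20% w/v. Neither is proven inert here, so I'll confirm solubility and repeat the pilot. If no replacement passes, I'll minimize DMSO/PEG400 exposure and size groups for a smaller effect.

I'll order the pilot animals first, and write drug versus matched vehicle into the protocol as the primary comparison.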